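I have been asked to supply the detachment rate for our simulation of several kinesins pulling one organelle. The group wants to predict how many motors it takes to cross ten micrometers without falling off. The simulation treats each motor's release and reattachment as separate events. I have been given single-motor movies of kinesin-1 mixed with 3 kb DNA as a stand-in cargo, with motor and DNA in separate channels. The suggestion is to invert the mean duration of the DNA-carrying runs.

I should use 1/τ_bare instead. Although drag is negligible, slowly diffusing DNA probably lets a detached motor rebind unseen, stretching runs by roughly 35-50%. Our simulation already includes reattachment, so I would count it twice and could underestimate the motors needed.

I will separate tracks by DNA colocalization, fit both groups with one minimum duration, bootstrap the ratio, and report both means. The evidence is thin, so I will ask whether higher salt shrinks that ratio. I won't apply it to linkages under tension, where recoil turns detachments into backward slips.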